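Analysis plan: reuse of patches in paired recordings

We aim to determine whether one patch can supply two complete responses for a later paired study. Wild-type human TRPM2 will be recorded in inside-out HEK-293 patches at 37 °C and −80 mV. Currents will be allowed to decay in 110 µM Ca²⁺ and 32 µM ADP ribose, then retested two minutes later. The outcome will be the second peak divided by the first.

Zero recovery in EGTA is expected and will not establish intrinsic irreversibility. Ligand-free, Mg²⁺-free 10 mM CDTA can restore a portion of the current, though this rests on minimal evidence without a measured magnitude. We will therefore compare it with Mg²⁺-free EGTA and Mg²⁺-free 10 mM CDTA loaded to about 1 nM free Ca²⁺, using separate patches and two-minute washes. Recovery confined to plain CDTA will make Ca²⁺ trapping our working hypothesis. Because recovered channels seem to decay considerably faster, we will not accept second responses as replicates of the first.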